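A hasty reader of a failed influenza subtyping PCR might decide that the pig swab held too little virus. Yet "universal" primers validated mainly on bird viruses can fail on European pig swabs rich in virus, probably because they match swine lineages poorly. Another viral gene amplifies from the same material.

In general, a tool's reach depends on the examples used to build it. Beyond those, its silence says little.

**Worked case**

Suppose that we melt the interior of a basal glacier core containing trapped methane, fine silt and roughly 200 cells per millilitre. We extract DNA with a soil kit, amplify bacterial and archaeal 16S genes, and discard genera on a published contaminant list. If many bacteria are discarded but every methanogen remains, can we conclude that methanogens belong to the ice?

One catalogue is judging two domains of life, and any domain poorly represented in it will look clean by default. The list corresponds to the primers, bacteria to the bird viruses, and archaea to the swine lineages. The consequence differs, however. A failed PCR leaves an obvious gap, whereas a missed contaminant looks like a discovery. Filtering even enlarges it, since discarding half the reads doubles every remaining share.

The conclusion does not follow, despite the methane. Contaminant lists rest chiefly on bacterial surveys, and archaea, including methanogens, also appear in extraction blanks. How often is unknown, so these particular sequences may well be native. To find out, carry sterile artificial ice through cutting, melting and extraction, and add extraction and no-template blanks. Sequence them all with both primer sets, then compare unfiltered variants at single-nucleotide resolution. Methanogens that recur in the core and are absent from these controls qualify as probable residents.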